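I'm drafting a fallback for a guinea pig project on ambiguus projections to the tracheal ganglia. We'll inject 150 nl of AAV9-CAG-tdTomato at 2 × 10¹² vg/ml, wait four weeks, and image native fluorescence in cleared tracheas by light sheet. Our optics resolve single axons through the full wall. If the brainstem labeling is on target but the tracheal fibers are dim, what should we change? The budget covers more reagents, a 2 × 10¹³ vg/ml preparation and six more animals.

Many people would blame imaging depth, but your optics already cope with the whole wall.

Your options divide into those that act on harvested tissue and those that increase the burden on a vital region for a month. The second kind can mislead you, because an animal may get over the procedure promptly and become ill only much later, while you're still waiting for the label.

The stronger preparation is of that kind. Mice given AAV in the ventrolateral medulla, where the ambiguus sits, can develop sudden toxicity after two to three weeks. This is a practical observation with no known mechanism or threshold, so in guinea pigs it is a suspicion to test. Still, a tenfold jump could cost you your reserve animals before week four.

In mice, the reported solution is to dilute such stocks tenfold, to 1–2 × 10¹² vg/ml, and inject 50 nl at each of three sites, which still labels axons in cardiac ganglia. Your total already matches that, but the sensitivity applies to immunostained sections and may not extend to native signal after clearing. So reserve some trachea for sectioning, stain for tdTomato and PGP9.5, and quench with 0.1% Sudan Black. If fibers appear, spend the money on antibody staining of your whole mounts. If few neurons are labeled, spread the same 150 nl over three sites along the nucleus. Should you still need more virus, step up modestly in two animals, with predefined humane endpoints and daily checks of weight, breathing and activity. Let them complete all four weeks before you inject the others.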